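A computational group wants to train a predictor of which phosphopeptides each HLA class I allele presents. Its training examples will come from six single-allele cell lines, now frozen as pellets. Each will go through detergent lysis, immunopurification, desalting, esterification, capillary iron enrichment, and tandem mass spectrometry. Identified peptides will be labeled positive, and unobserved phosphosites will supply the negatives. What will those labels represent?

Approximately, signal = abundance × recovery × ionization efficiency. C18 can reduce recovery of hydrophilic peptides, and its detergent and polymer carryover reduces ionization. The predictor therefore learns preparation losses as biology.

Hydrophilic interaction chromatography addresses both factors. Apply peptides to a polyhydroxyethyl aspartamide tip in 90% acetonitrile/20 mM ammonium formate (pH 3), wash likewise, and elute into 50% acetonitrile/0.2% acetic acid.

Recovery also requires an unblocked capillary, so digest DNA during lysis (100 U/mL Benzonase, 2 mM MgCl₂). Side products divide signal, so cap both esterification rounds at 15 minutes each. Phosphopeptide benefits remain unconfirmed; measure them using standards.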